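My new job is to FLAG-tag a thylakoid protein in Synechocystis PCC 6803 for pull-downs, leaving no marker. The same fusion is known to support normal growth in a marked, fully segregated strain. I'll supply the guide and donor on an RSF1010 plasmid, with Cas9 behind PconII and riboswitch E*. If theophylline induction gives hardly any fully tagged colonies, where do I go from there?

A harmful tag is the obvious fear, but the marked strain rules that out.

What I notice is a modest source being asked to do exhaustive work. Restricting supply protects against unwanted activity, but can leave too little when every target has to be reached. With about twenty chromosomes to convert, Cas9 from PconII probably falls short, and I might discard a perfectly good guide. Swapping switches under that promoter is unpromising, since B and C also edit poorly there.

The next build needs high induced output and low leak together. That means Ptrc, copied with its 5′ UTR and constant region, followed by riboswitch B and untagged Cas9. I'll select without inducer, plate on 0.25 mM theophylline, and screen green colonies after 10–14 days, restreaking mixed ones on inducer. The plasmid will also carry PnrsB driving LVA-tagged MazF, so nickel can clear it before the pull-downs.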